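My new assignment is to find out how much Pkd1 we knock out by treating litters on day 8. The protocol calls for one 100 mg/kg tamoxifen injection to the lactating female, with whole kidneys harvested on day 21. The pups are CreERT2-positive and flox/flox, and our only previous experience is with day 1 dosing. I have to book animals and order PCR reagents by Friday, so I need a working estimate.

My working figure should be 1% or less. A week's growth suggests only a few-fold reduction, but measured Pkd1 deletion can fall much more steeply. Nobody knows why, and the figure is rough, so I'll book several litters each for days 1, 2 and 8, plus uninduced controls, and test Pkd1 directly in all of them.

I'll order droplet digital PCR probes for one site between the loxP sites and another outside them. With both alleles floxed, percent deletion is 100 × (1 − R/R0), R being inside over outside and R0 the same ratio in wild type. A 1% loss shifts that by only 0.01, easily buried in control scatter. Excised circles still present at harvest would shrink the shift further by counting as intact.

So the order must include a recombined-junction assay, which I'll calibrate on defined DNA mixtures and use at every induction age. Starting with 100 ng per 25 µL, I'll add wells until positives total at least 100. If we need substantial knockout, I'll recommend day 1 or 2.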